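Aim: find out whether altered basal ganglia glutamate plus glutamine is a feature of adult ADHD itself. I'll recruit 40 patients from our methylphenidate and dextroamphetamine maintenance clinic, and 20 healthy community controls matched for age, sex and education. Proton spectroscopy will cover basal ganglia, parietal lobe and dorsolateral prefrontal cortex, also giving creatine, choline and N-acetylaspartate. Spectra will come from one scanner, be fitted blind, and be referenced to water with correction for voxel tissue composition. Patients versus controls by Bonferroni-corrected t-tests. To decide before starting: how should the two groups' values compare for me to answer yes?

Your measurement plan deals sensibly with scanner differences and tissue composition, but consider where the patients come from. Everyone recruited from a maintenance clinic takes stimulants, and presumably none of your controls do. Methylphenidate and dextroamphetamine act strongly on striatal dopamine, which regulates corticostriatal glutamate transmission. Sustained treatment could plausibly shift glutamate plus glutamine as much as the modest difference you would expect from ADHD, either creating an abnormality or normalising one.

The other regions can't settle this, because a change confined to the basal ganglia would fit a drug effect too. A brief washout would remove acute effects without necessarily reversing longer-term adaptation, and adjusting for dose is weak when no patient is unexposed.

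As designed, no pattern in the two groups would let you answer yes. A corrected significant difference in either direction would show only that stimulant-treated adults with ADHD differ from healthy controls, and a null result would not establish a no. Before starting, add a stimulant-naive ADHD group, perhaps newly diagnosed adults scanned before their first prescription. A basal ganglia difference between them and matched controls would support an association with ADHD itself, and rescanning them on treatment would help show what the medication contributes.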